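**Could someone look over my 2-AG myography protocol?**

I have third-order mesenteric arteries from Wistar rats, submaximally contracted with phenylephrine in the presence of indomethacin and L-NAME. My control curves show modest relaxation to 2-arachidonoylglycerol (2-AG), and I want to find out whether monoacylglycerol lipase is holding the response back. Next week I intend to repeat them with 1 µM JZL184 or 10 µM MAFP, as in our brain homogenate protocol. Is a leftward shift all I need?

**Best answer**

Lower both concentrations first. These arteries can relax to JZL184 alone above about 300 nM, and to MAFP alone above about 30 nM. You would be roughly 3 and 300 times over those levels. Any tone the inhibitor removes gets credited to 2-AG, so you could see a shift unrelated to 2-AG breakdown, or have too little contraction left to measure. Topping up the phenylephrine may restore tension, but the confound remains.

I would run it this way:

1. Use 300 nM JZL184 or 30 nM MAFP, allowing 40 minutes before the first 2-AG addition. Both bind covalently, so inhibition builds with time, and these exposures suffice to enhance the response.
2. Before collecting curves, give contracted segments only inhibitor or vehicle and watch them for as long as a curve takes. Go lower if the inhibitor costs you tone. This check matters most, because the reported thresholds came without supporting data. Repeat it whenever your conditions change.
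3. Add 2-AG cumulatively from 1 nM to 10 µM. Percentage relaxation is 100 × (contracted tension − current tension)/(contracted tension − baseline tension).
4. Compare pEC50 values if the curves plateau, and areas under the curves otherwise. Look for enhancement with both drugs, since MAFP also inhibits other hydrolases.
5. Test anandamide, whose response neither treatment should enhance.
6. Confirm dependence on sensory nerve TRPV1 using 3 µM capsazepine, or 10 µM capsaicin for 30 minutes followed by washout. Either should nearly eliminate the response. Relaxation to the breakdown product, arachidonic acid, survives capsaicin.

If you see no enhancement, incubate longer or verify inhibition before using more drug, as these conditions don't guarantee complete block. To verify it, give arterial homogenate 1 µM deuterated 2-AG for 20 minutes and measure the remaining labelled 2-AG plus 1-AG by mass spectrometry. Little should survive without inhibitor.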